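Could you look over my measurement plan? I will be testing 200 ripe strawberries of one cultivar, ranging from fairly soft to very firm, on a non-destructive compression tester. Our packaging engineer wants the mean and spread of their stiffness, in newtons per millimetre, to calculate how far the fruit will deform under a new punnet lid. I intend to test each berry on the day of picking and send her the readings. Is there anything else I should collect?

Your plan suits the job, and the tester is the right tool for it.

The choice would need more thought if you were mapping firmness genes or training a genomic prediction model. In strawberry families spanning soft to very firm fruit, trained assessors' nine-point scores for skin and flesh reveal marker associations that a compression tester misses, even though the two methods correlate. For that work, you would measure the same berries both ways and keep the scores primary unless the tester matched their heritability and predictive ability.

Your engineer, however, needs force per unit of deformation in a single cultivar. There are no genotypes to separate, and a score out of nine cannot supply the physical quantity in her calculation.

Check the tester's calibration and confirm with her that its loading range represents the lid. Sample across the fruit you would normally pack, keeping the settings, berry orientation and fruit temperature consistent. Then send her the individual readings with their mean and standard deviation. Go ahead with the tester alone.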